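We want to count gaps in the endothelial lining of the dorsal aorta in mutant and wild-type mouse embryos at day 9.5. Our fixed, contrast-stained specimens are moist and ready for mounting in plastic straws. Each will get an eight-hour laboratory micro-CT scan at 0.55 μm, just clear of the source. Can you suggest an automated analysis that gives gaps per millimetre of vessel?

Eight hours beside the source exposes that single-cell lining to radiant heat, which can blur or collapse it and create false gaps that software cannot repair.

Set the embryos in just-melted cocoa butter, then wrap every straw in a few layers of reflective Mylar, secured outside the field, and check clearance. The crystalline butter images uniformly, so threshold the lining, count its breaks and divide by centreline length. Confirm gaps histologically. Because evidence for shielding is thin, scan a spare with the film and then without it before running both genotypes.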